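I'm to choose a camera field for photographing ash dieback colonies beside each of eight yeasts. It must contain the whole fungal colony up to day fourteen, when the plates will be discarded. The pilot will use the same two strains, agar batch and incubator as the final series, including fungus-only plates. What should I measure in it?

A pilot can be unrepresentative, but this one matches the real conditions. The obvious measure is diameter, which gives me pause, because extent says little about life. Something can spread and then die, or stall and later recover. In a biocontrol screen, that lets lethal yeasts pass as mediocre, and is why the mycelium has to be replated before candidates are chosen.

Some of my eight may well kill. But a dead colony 40 mm across needs the same frame as a living one, and nothing here depends on its fate after day fourteen. No regrowth result could change my choice.

I'll measure two perpendicular diameters per colony on that day and fit the field to the largest, with a margin. Replating is unnecessary.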